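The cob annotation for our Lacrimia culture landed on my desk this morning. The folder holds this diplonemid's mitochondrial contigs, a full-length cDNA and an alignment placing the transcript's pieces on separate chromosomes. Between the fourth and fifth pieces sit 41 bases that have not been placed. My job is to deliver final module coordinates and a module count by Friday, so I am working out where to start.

Most people would hunt through the assembly for a tiny additional module. That assumes my hits end where the modules end, yet heavy editing near diplonemid junctions can halt an alignment well inside a module. So I need the genomic sequence just past piece four and just ahead of piece five, oriented like the transcript. I will lay the 41 bases against both without gaps, permitting only DNA-to-cDNA changes of A to G and C to T, the signatures of A-to-I and C-to-U editing. A convincing fit means longer neighbours and an unchanged count.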